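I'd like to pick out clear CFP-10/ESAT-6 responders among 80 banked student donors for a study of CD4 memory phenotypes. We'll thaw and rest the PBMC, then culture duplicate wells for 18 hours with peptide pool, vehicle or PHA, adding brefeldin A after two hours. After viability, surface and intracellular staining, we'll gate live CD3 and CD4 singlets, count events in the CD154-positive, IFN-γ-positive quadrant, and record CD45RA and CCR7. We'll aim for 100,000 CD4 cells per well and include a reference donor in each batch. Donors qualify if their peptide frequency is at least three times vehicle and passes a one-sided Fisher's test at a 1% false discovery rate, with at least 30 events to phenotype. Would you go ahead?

The signal most likely to go astray is CD154, which is quickly internalised after reaching the surface. Brefeldin A holds newly made CD154 inside the cell along with IFN-γ, however, so your intracellular stain should recover both. Little cytokine should escape in the first two hours, and peptides need little processing, so the block is unlikely to compromise presentation. Sixteen hours of brefeldin will cost some cells, but the viability gate removes dead ones that might otherwise stain as false positives.

Responding cells could also change their appearance. Activation lowers CD3 and CD4 and can shift CCR7, although usually not enough in this format to lose cells from sensibly drawn gates or erase broad memory categories. Cells making only IL-2 or TNF will fall outside your quadrant, so the phenotypes describe IFN-γ producers. That is a reasonable scope when the aim is to find clear responders.

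Your thresholds work well together. With duplicates pooled, 30 events among 200,000 CD4 cells is 0.015%. The event minimum prevents a near-empty vehicle gate from creating an impressive ratio, while the threefold rule excludes small differences that reach significance on high background. Thirty events give only coarse subset proportions, with uncertainty of up to about 18 percentage points either way, but stronger responders will do better. PHA will expose unresponsive thaws, and the reference donor will show batch drift. You may find few qualifiers if tuberculosis exposure is uncommon among these students, since BCG lacks both antigens, but that would reflect the cohort.

Yes, I would go ahead as you have described it.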